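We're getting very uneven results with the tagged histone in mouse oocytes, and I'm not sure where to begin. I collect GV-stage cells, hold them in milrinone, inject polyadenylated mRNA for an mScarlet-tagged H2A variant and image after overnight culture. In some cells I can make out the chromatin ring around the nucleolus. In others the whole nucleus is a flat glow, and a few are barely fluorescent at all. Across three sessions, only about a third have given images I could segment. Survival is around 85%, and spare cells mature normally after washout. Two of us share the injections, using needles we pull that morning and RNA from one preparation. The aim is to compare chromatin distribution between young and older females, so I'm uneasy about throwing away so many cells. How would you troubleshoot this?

I'd suspect uneven mRNA delivery first. Too much leaves free histone that masks the chromatin, and too little gives dim cells. GV oocytes don't replicate DNA, so incorporation depends on fairly slow histone exchange. However, some flat nuclei may be real: NSN oocytes have dispersed chromatin and lack the ring seen in SN cells.

1. Stain a batch with Hoechst, including the rejects. Flat mScarlet over a Hoechst ring indicates excess free protein, whereas no ring in either channel suggests an NSN cell.
2. Check your existing images by operator, needle and injection order. Coinject a fluorescent dextran to see whether brightness follows delivered volume.
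3. Standardize delivery at about 5 to 10 pl, calibrating each needle with a drop in oil. Spin single-use RNA aliquots before loading to reduce clogging.
4. Try your present RNA concentration alongside threefold and tenfold dilutions, and choose the lowest that segments reliably.
5. If the haze persists, bleach part of the nucleus. Recovery within seconds indicates free protein, which you can remove by brief Triton extraction before fixation. If little remains, try the tag at the other end.

You're right to worry about discarding cells, because selecting for rings could bias the age comparison. Segment on the DNA stain, score SN and NSN separately, set exclusion rules beforehand, and have both people inject both ages. If you only need overall chromatin distribution, Hoechst alone will do.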